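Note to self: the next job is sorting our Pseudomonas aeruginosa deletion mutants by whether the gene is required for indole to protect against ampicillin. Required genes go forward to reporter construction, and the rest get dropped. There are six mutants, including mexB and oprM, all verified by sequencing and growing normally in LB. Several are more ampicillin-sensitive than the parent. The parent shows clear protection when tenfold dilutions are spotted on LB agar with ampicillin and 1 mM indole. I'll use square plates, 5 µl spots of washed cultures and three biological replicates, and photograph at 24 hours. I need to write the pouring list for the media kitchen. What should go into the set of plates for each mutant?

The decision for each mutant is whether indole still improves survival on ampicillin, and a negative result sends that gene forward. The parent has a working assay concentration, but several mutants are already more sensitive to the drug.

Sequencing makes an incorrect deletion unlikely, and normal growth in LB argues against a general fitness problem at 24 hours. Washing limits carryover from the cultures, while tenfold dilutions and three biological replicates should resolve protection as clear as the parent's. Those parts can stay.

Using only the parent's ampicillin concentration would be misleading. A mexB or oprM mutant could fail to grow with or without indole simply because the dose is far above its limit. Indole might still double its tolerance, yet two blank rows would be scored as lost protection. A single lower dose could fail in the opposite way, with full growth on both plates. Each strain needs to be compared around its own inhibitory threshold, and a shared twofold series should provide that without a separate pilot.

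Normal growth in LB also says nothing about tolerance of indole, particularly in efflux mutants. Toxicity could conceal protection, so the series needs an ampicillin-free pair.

Would normal growth on that pair make a negative result trustworthy? It would not, because tolerating a dose is different from being protected by it. Indole could both help and stress the cells, and a deletion might alter that balance so that 1 mM is too much or too little. I cannot predict this for each strain, but an indole series would reveal it. Since negative results are what send genes forward, I need that series before making any call.

The pouring list will be a grid on LB agar. Indole will be at 0, 0.1, 0.25, 0.5, 1 and 2 mM in matched solvent. Ampicillin will be at zero and at seven twofold levels, from the parent's assay concentration down to one sixty-fourth of it. Spotting the parent and six mutants together makes 48 plates per replicate and 144 overall.

Reproducible protection at any indole level drops a gene. It advances only if the mutant stays unprotected across all tolerated levels at its own inhibitory ampicillin dose. My two precautions are to enclose each indole level separately against vapour transfer, and to extend the ampicillin range for any strain whose threshold it misses. I am fairly confident that this will distinguish shifted responses from lost ones.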